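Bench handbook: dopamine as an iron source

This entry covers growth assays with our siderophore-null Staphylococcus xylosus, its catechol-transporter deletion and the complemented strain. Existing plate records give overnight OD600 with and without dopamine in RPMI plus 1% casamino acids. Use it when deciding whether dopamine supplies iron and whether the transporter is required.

These readings arise from all the iron a cell can reach, including any delivered by catechol-like compounds in commercial casamino acids. Even dopamine-free wells may therefore support the parent and leave the deletion starved.

1. Test washed cells without dopamine, crossing presence or absence of casamino acids with presence or absence of 20 µM FeCl₃. A parent advantage created by the supplement and abolished by iron or complementation indicates a carrier. Check each lot, because prevalence is unknown.
2. Omit the hydrolysate where possible, since Chelex may leave organic ligands behind. If iron-replete yield is too low, add just enough purified amino acids and revalidate.
3. If you retain it, titrate heat-inactivated horse serum over 0.05–0.2% until the parent needs 50–200 µM norepinephrine to grow. This suppresses background delivery.
4. Require poor growth of parent and deletion without ligand, good growth with excess iron, and norepinephrine rescue of the parent alone. Together these show that the assay can detect uptake.
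5. Subtract each strain's blank-corrected OD without dopamine from that with dopamine, because baselines can differ. A gain reduced by deletion and restored by complementation implicates the transporter.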